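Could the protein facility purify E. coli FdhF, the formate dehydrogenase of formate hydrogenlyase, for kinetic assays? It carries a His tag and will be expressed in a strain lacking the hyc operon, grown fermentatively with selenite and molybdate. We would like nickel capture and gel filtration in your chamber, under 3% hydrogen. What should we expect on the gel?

The usual concern is a shortage of selenium or molybdenum, but your medium supplies both.

Your request resembles jobs in which handling removes a vulnerable component, much as warm enzymatic detachment lowers a macrophage surface marker, probably by cutting it. When formate hydrogenlyase is captured through HycE under hydrogen, nearly all its FdhF is lost, so studies of that contact need air, despite the damage to the hydrogenase site.

That loss requires FdhF to depend on a partner for its recovery. Yours has its own tag, and the strain makes no Hyc complex from which it could fall. We will purify it in the chamber as requested, protecting its oxygen-sensitive cofactors. Provided that it expresses well, expect one main band near 80 kDa.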